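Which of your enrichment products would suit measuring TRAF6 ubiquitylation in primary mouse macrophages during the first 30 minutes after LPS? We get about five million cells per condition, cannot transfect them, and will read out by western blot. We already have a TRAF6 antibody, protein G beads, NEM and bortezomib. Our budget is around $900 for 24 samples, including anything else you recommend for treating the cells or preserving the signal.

I would use pan-selective tandem ubiquitin binding entities (TUBEs) on magnetic or agarose beads, then blot the captured material with your TRAF6 antibody. They enrich endogenous polyubiquitylated proteins without transfection and help shield the chains from deubiquitylases. K63-selective TUBEs are a good follow-up if you need to establish linkage. At roughly 20 µl of slurry per sample, 1 ml covers 24 samples and a pilot. Check current pricing, and aim to reserve $250 for ultrapure LPS, protease inhibitors and an IκBα antibody.

Stimulate with 100 ng/ml LPS for 0, 5, 10, 15, 20 and 30 minutes, which allows three biological replicates plus six pilot and control samples. Skip the bortezomib, since early TRAF6 chains are mainly nondegradative K63 chains, and proteasome inhibition perturbs the pathway. Pretreatment may even weaken the signal, probably by tying up free ubiquitin before LPS arrives. This varies between systems, so compare with vehicle if you ever use it. Your NEM plus EDTA should preserve the signal without further deubiquitylase inhibitors.

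Rinse with ice-cold PBS and lyse immediately in 300 µl of 50 mM Tris pH 7.5, 150 mM NaCl, 1% NP-40, 10% glycerol, 2 mM EDTA, protease inhibitors and 20 mM fresh NEM. Leave out DTT, which quenches NEM. Clear the lysate, save 5% as input, and rotate equal protein amounts with beads for two hours at 4°C. Wash three times, elute in reducing sample buffer and load everything on a gradient gel, looking for a smear above 60 kDa.

Five million cells may give a faint signal, so pilot 0 and 15 minutes first, including control beads. Check IκBα loss in the inputs to confirm stimulation, and pool two dishes if necessary.

Because TUBEs also recover binding partners, a band at TRAF6's normal size does not demonstrate modification. To confirm the result, boil cells in 1% SDS, dilute tenfold in lysis buffer, immunoprecipitate with your antibody and protein G, and blot for ubiquitin. This is also your cheapest fallback.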